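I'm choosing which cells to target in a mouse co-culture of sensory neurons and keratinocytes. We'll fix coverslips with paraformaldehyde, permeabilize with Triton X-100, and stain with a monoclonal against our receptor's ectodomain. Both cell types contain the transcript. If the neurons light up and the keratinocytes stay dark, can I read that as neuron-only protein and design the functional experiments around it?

Stain sister coverslips with the primary applied before fixation on some and after fixation on others, and compare the keratinocytes. Bright neurons would show only that the receptor is detectable in neurons. In fly larval epidermis, a Basigin antibody can give no signal after fixation, despite stained neurons nearby, but does label when used live. Your antibody may not behave that way, but an extracellular epitope and an important negative at odds with the RNA justify checking.

For the live coverslips, try 15 minutes at room temperature without detergent, then rinse, fix and permeabilize. Hold dilution, permeabilization and microscope settings constant between the two orders, and run each without primary too.

Should keratinocytes stain after fixing first, stay with your protocol. Should they stain only live, switch once receptor knockdown in keratinocytes lowers that signal, and read it as surface protein only. If both sets are dark, try Tween-20 and a second antibody or reporter. Keep both cell types in your functional design until those checks are done.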